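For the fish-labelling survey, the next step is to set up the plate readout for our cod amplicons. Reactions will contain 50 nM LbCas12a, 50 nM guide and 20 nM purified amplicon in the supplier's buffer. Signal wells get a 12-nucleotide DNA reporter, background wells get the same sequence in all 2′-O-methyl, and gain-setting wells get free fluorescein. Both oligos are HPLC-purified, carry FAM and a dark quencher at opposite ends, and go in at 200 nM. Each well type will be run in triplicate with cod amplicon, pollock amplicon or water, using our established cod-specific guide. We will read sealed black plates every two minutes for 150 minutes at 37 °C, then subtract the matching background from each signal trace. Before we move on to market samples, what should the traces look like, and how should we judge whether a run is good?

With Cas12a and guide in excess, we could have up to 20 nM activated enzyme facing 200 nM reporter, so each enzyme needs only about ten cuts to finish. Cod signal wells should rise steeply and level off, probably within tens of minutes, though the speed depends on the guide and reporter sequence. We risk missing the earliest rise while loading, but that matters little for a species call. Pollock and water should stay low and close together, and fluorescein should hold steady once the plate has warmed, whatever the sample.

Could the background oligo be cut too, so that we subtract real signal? Methylation should slow cutting, but even a poor substrate might leak during 150 minutes with this much enzyme. Chemistry alone cannot settle that. There is limited experimental evidence with LbCas12a that fully 2′-O-methyl reporters can still be cut, though less than DNA. Experience differs between laboratories, so we need to check our own oligo.

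Only cod should activate the enzyme, so any such rise would appear in the cod background wells. Subtracting it would remove real signal and could make the corrected curve sag after the DNA reporter is exhausted.

We will run the plate and compare the raw methylated traces for cod and water before subtracting. If the background climbs only with cod, we will read that as probable Cas12a cleavage rather than contamination, and use the DNA reporter with water as our blank. A good run has three closely agreeing cod signals that rise promptly, pollock close to water, and steady fluorescein, even if the cod background creeps upwards.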